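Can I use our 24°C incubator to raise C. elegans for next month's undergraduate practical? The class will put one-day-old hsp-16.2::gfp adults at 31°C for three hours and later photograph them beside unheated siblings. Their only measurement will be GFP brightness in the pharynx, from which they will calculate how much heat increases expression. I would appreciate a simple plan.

Yes, you can. Raising worms at 24°C is a problem when you score large heat-induced granules in the gonad core, which calls for 20°C from hatching. Your students are measuring only somatic hsp-16.2 induction, and that is about equally strong after either upbringing.

Synchronize the worms, heat them on sealed, seeded plates, and give every group the same time for GFP to develop. Photograph at one unsaturated exposure, subtract background, and compare heated with unheated pharynxes. Go ahead with the 24°C incubator.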